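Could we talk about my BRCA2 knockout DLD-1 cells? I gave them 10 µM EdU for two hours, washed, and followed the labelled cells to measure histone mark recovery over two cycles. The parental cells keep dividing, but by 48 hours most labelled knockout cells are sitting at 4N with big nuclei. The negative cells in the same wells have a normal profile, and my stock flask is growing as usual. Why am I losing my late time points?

The EdU itself is most likely arresting your knockout cells. EdU in DNA causes damage, particularly when it serves as the template in the next S phase, and cells lacking homologous recombination are especially sensitive. Large 4N nuclei fit a G2 arrest or subsequent cell cycle exit. The healthy negative cells in the same wells argue strongly against culture conditions.

I would try these in order:

1. Reduce the exposure. Test 0.1, 0.3, 1 and 10 µM for 20 to 30 minutes in both lines, alongside no EdU and your current condition. Wash twice with warm medium and chase with 10 to 20 µM thymidine. At 0, 24, 48 and 72 hours, measure DNA content, EdU, γH2AX and cell number. Choose a dose at which labelled cells return to G1 and remain detectable after two divisions, when the signal will be about a quarter as bright. Picolyl azide helps with dim labelling.

2. Switch to BrdU if no dose works. Start at 10 µM for 20 to 30 minutes and run the same checks, since it is usually better tolerated but not inert. Acid denaturation can damage histone epitopes, so use DNase to expose the BrdU, or stain the marks and post-fix first.

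3. Avoid analogues if both perturb the cells. CellTrace dilution with histone antibody staining gives mark levels by division number, while SILAC distinguishes old from new histones. Neither gives locus-specific information.

If you need EdU for a pulldown, use the lowest workable dose and restrict the comparison to the period before the lines diverge. Sampling every four to six hours in one pilot will locate that point. Compare by cell cycle stage as well as hours, because the knockout generally grows more slowly.

I would leave the current 48 hour samples out of the recovery analysis. Arrested cells stop diluting their histones while marks such as H3K27me3 keep accumulating, which could masquerade as a BRCA2 effect.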